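An antibody captures one tagged membrane protein, and a partner comes down with it. Capture the partner, though, and the first protein is often missing, possibly because a tag is buried or the complex separates. Insisting on recovery in both directions rejects true subunits.

Likewise, well-known yeast amyloids dissolve when boiled in detergent, but some unfamiliar ones partly withstand the treatment. A gel screen that requires the aggregates to disappear on heating overlooks the sturdiest examples of what it seeks.

Both turn a common trait into a compulsory one, and so undercount.

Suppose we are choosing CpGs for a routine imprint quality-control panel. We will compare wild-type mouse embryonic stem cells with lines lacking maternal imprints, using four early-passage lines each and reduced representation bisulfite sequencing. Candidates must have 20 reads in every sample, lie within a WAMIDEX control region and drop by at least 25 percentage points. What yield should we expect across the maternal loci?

Lying inside a catalogued interval is common among imprinted CpGs, but, like reciprocal capture or heat sensitivity, it is not universal. Expect most covered loci to supply candidates, while a few may look misleadingly barren. Where the annotation divides or shortens the real region, nearly every useful site can be excluded, and we would needlessly leave that locus off the panel. Only inspection will show which loci are affected:

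1. Test CpGs before applying coordinates.
2. Plot each locus with its gaps and 1–2 kb flanks, including nonsignificant sites.
3. Merge or extend intervals through runs near 50% in wild type and severely depleted across mutant lines, stopping where the pattern or coverage ends.
4. Record both sets of boundaries, select candidates from the revised ones, and confirm the added sites in independent lines.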